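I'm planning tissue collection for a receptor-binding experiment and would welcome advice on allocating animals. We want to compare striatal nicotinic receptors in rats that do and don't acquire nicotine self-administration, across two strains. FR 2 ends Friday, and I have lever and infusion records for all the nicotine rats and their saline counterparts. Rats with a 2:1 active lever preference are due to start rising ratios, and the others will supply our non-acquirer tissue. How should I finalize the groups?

Wait until after escalation to assign them. Rats taking plenty of nicotine without a lever preference may discriminate later, so your non-acquirer tissue could include delayed acquirers, especially in the slower strain. Advance any with patent catheters whose three-session mean infusions exceed the upper 95% confidence limit of their strain's saline mean for those sessions. Label them late acquirers if they reach 2:1 over an escalation window you fix now, without rechecking intake. Low takers and rats that never discriminate remain non-acquirers. The evidence is slim, so analyze binding with and without late acquirers.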